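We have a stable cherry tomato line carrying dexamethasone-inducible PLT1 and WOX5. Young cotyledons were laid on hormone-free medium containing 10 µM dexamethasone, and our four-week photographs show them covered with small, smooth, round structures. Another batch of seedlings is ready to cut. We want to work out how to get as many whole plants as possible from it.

Globular structures induced across a tomato explant by 10 µM medium fail to mature. Plant yield equals embryos initiated times the fraction completing development, so abundance achieves nothing while that fraction stays near zero. It therefore pays to accept fewer embryos that can finish, which local induction provides.

Equilibrate alginate beads in medium containing 10 µM dexamethasone. Put one on each fresh cotyledon's upper surface, over agar without hormones or inducer, and transfer cotyledonary embryos to inducer-free medium. Support is qualitative, so compare rooted plants per explant against your present treatment.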